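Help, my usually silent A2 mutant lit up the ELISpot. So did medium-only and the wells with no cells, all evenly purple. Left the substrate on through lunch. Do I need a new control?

No, your mutant is probably fine. Wells without cells can't secrete cytokine, so even purple everywhere points to overdevelopment during lunch. Let the plate dry overnight in the dark, since background fades, but plan to repeat it.

Next time, use fresh, filtered substrate and watch from about five minutes. Stop when the positive control has crisp spots, usually within 5 to 20 minutes, by rinsing both sides of the membrane thoroughly with water.

If cells are precious, run a few cell-free wells first. Should those still darken with normal timing, wash more thoroughly after the conjugate and check its dilution, then try new substrate. Only question the mutant if it gives distinct spots above medium-only on a clean plate.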